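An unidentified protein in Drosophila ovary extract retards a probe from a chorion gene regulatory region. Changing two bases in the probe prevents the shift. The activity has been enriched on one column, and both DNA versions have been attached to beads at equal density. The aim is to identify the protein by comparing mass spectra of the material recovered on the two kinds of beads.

Each eluate reflects what entered the tube multiplied by the fraction captured. Abundant sticky proteins therefore dominate both eluates, while weak capture puts some factor on mutant beads. One parallel pull-down can thus obscure the answer.

Both inputs need less background, and the control input needs almost no factor. Mutant beads remove background, whereas wild-type beads remove background plus factor. It follows that you should incubate half the sample with each, transfer each supernatant to fresh beads of the opposite type, and compare those final eluates. Practical evidence is sparse, so verify by gel shift that only the wild-type beads deplete activity.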